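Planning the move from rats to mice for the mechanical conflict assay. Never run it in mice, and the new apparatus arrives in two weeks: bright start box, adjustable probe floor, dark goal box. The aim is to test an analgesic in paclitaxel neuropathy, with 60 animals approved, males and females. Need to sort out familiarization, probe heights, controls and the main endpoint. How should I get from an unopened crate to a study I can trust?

I'd spend 12 mice on a pilot and 48 on the study, starting the latter only once paclitaxel clearly changes crossing. Treat these settings as starting points.

1. On arrival, check that probe spacing suits mouse paws, the tips can't break skin, and there is no clear path along the walls. Measure light and heat in the start box, and mount a side camera.
2. Handle mice for three days, then give two or three days of familiarization with probes down, moving from five minutes of free exploration to three practice crossings daily.
3. For each trial, allow about 15 seconds in the unlit start box, then 20 seconds of light before opening the door. Test 0, 2 and 5 mm in ascending order, with rests and a 120 second cutoff.
4. Pilot six paclitaxel and six vehicle mice, balanced by sex. A common regimen is 2 mg/kg intraperitoneally on four alternate days, testing around day 14. Confirm allodynia with von Frey, and choose the height that separates groups without many timeouts.
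5. Fix one primary endpoint. I'd use time from door opening to all four paws in the goal box, which captures both hesitation and crossing. Record those separately too, and treat timeouts as censored.
6. Run four groups of 12, crossing paclitaxel or its vehicle with analgesic or its vehicle. Randomize within sex, blind the tester, clean between mice and test once at peak drug effect, since repeated probe exposure changes behaviour. Six per sex will reveal only large sex differences.

The 0 mm trial is your key control, because a drug effect there suggests altered movement or motivation. Back it up with rotarod, and reuse the pilot mice to try gabapentin at around 30 mg/kg if approved.

If the pilot is noisy, use three groups of 16, dropping analgesic alone. If allodynic mice cross normally at every height, switch to conditioned place preference before committing the rest.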